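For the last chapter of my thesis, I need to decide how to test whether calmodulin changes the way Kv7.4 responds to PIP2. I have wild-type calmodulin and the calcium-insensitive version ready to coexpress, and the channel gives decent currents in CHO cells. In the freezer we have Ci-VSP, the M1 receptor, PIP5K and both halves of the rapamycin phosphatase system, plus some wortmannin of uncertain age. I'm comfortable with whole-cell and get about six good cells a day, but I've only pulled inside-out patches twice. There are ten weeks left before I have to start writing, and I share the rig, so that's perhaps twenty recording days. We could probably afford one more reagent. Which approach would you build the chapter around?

I would build it around Ci-VSP in whole-cell, supported by PIP5K. VSP gives graded, repeatable depletion without the calcium and PKC signals that would confound M1 experiments.

1. Spend four days establishing the protocol with empty vector, wild-type calmodulin and the mutant. Measure activation curves without VSP too, because calmodulin can shift Kv7.4 gating and mimic altered PIP2 sensitivity.
2. Use eight days to collect about 15 cells per group, interleaved over at least three transfections. From −80 mV, apply two-second steps between −20 and +100 mV, bracketed by test pulses near −20 mV, with a minute between sweeps. Compare half-inhibition voltage, decay and recovery. Include 3 mM MgATP and 10 mM BAPTA internally.
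3. Take five days to compare absolute current density with and without PIP5K in cells lacking VSP. The fold increase should be largest where apparent affinity is lowest. Slower VSP decay could reflect altered kinetics even in a channel that needs more PIP2. Whether calmodulin does this to Kv7.4 is uncertain, so check before claiming higher affinity.
4. Keep three days for repeats or for the key comparison with free calcium buffered near 500 nM, which tests calcium dependence.

Spend the money on catalytically dead Ci-VSP (C363S), which controls for the depolarizations themselves. Use an excess of calmodulin DNA and keep the VSP amount constant.

If channel gating and VSP activation overlap too much by day four, switch to the rapamycin system, which is voltage independent but gives one irreversible depletion per dish. Skip the old wortmannin and inside-out patches, as troubleshooting either could consume your rig time.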